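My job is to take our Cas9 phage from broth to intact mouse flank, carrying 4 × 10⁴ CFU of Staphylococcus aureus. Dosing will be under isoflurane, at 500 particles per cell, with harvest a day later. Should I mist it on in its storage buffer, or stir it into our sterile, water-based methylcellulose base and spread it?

The options differ in how long the site stays wet, and this treatment is unfinished when it enters the cell. A delivered gene does nothing until expressed, and dehydrated cells tend to express poorly.

A mist lasts about a quarter of an hour. That may cover adsorption, but making Cas9 and dying from it takes hours. Probably for this reason, liquid dosing can show no killing even at my ratio, and I'd end up blaming the guide.

I'll take the base, since it's a hydrogel and should hold moisture, provided it contains no antimicrobials and spares both phage and strain. Each site gets 10 µL at 2 × 10⁹ particles/mL in 40 µL of gel, left wet, with matching non-targeting and phage-free groups. First I'll check on a few mice that the moisture outlasts our broth killing time.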